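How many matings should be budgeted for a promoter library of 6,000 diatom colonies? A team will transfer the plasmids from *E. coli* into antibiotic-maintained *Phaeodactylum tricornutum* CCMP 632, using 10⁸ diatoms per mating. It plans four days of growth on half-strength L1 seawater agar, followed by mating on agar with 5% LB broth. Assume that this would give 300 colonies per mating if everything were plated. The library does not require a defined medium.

Colony yield per cell depends on what the diatoms grew on beforehand. In CCMP 632 kept under antibiotics, including 5% LB in the four-day growth plates raises both that yield and the cell harvest more than twofold.

**1. Why is 6,000/300 = 20 matings a poor budget?**
The arithmetic is correct, but it builds in the low yield of cells grown without LB. The team would spend plates and donor culture making up an avoidable shortfall.

**2. What preparation should the budget assume?**
Grow the recipients on half-strength L1 with 1% agar and 5% LB for four days, at 18°C with 14 hours of light daily. Mate on fresh plates of that medium, allow two days of recovery, and select without LB.

**3. What does the budget become?**
Divide the target by the colonies per mating. Taking a doubling as the planning figure gives 6,000/600 = 10 matings, although the exact gain can vary with the plasmid. With twice the harvest per plate, these need roughly a quarter as many growth plates. Budget ten matings with LB-grown cells.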